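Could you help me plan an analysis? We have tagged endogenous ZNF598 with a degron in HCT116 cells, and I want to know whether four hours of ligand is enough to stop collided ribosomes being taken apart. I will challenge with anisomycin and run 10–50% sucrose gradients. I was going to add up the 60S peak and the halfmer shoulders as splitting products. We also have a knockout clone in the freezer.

Thaw the knockout, and change that sum to a score based on polysomes, 60S and 80S. Anisomycin still generates halfmers without ZNF598, so including them would make successful degradation look incomplete. Losing ZNF598 suppresses the transfer of material from polysomes to 80S as well as 60S.

1. Run vehicle, ligand and knockout samples with and without anisomycin, in biological triplicate. Start near 500 nM, and use a time course to find the widest gap between vehicle and knockout.
2. Divide each region's area by total ribosomal absorbance. Separate the shoulders consistently and tabulate them on their own.
3. Subtract the matched unstressed fraction from the challenged fraction to get Δ.
4. Calculate percentage inhibition as 100 × (Δvehicle − Δligand)/(Δvehicle − Δknockout), using the measured knockout response.
5. Average the regions where that denominator clearly exceeds replicate noise.

The supporting evidence comes from gene deletion in one cell line, so confirm that your three readouts agree. Check that ligand leaves unstressed profiles alone, and give it to the knockout too, where its effect should disappear.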